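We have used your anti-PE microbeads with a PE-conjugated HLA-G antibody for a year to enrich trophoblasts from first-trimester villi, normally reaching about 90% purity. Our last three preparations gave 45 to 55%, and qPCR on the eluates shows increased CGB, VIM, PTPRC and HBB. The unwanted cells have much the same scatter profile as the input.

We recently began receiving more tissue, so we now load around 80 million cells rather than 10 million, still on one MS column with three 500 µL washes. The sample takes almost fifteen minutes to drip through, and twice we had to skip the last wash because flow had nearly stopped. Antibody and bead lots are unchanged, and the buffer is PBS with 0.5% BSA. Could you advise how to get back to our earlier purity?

The column is almost certainly overloaded and clogging. Slow flow, with syncytial, stromal, immune and red cell markers all rising, points to physical trapping. An MS column holds up to 10 million labelled cells, and large, sticky placental cells can block it well below its nominal total capacity.

For your next preparation, we suggest these changes:

- Split the sample over two LS columns, which need a MidiMACS or QuadroMACS magnet. With your current magnet, use eight MS columns at your original load.
- Scale the labelling with cell number. For 80 million cells, use 160 µL beads plus 640 µL buffer, and eight times your original antibody amount and staining volume.
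- Treat with DNase I (about 100 µg/mL for 10 minutes, with magnesium and calcium present), wash, and filter at 30 to 40 µm just before loading.
- Add 2 mM EDTA to your separation buffer, and use it cold and degassed.
- Load in 2 to 3 mL per LS column and complete all three 3 mL washes.

To confirm the cause, run 10 million cells from the same digest on an MS column alongside. If that also gives poor purity, check viability, remove debris and red cells on a density gradient, and add Fc block. If flow recovers but purity remains just short of 90%, pass the eluate over a fresh column.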